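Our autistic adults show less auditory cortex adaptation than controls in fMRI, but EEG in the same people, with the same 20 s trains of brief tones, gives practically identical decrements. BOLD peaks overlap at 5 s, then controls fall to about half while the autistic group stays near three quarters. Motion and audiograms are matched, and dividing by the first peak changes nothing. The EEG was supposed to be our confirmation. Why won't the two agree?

Both results may be right, because a higher BOLD plateau needn't mean less adaptation. I'd consider these causes, in order:

- The undershoot may differ. Each tone's BOLD response ends in a dip that subtracts from later responses. Weaker dips raise the plateau but barely change the first peak, so dividing by that peak won't help.
- The analyses may cover different timescales. N1 drops mostly within the first few tones, so comparing the first with the rest can hide a slow decline. Bin the EEG into 2 to 4 s windows, omit the first second, and compare slopes.
- The difference may lie in sustained or non-phase-locked activity your EEG pipeline removes. Re-epoch whole trains with a pre-train baseline and a high-pass of about 0.01 Hz, if the recording allows. Examine the sustained potential, and induced alpha and gamma power.
- The scanner may change the listening conditions. Noise and arousal could keep autistic participants responding despite matched audiograms. If the EEG was recorded in quiet, repeat it in a subset with scanner noise and the same task.

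Start by comparing BOLD 6 to 10 s after the train ends against a recovered pre-train baseline, and likewise for any visual or motor blocks. If the autistic undershoot is shallower, compare plateaus in subgroups matched on it, and fit late ~ group + early + undershoot. Also simulate trains without adaptation, varying only the undershoot or using individual responses estimated from separate brief events, to see whether your gap appears. A gap that survives matching makes adaptation more credible, though matching can also remove real effects.

Next, try the two EEG reanalyses. Convolve each person's EEG time course with a haemodynamic response, and compare predicted and measured BOLD using the same late-to-early ratio, say 12 to 20 s over 4 to 6 s. Check the confidence interval on the EEG group difference too, as it may still allow a sizeable effect.

Unless an EEG measure reproduces the gap, report a more sustained BOLD response with no detectable difference in evoked adaptation. Leave its origin open, since undershoots too can be neural or vascular.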